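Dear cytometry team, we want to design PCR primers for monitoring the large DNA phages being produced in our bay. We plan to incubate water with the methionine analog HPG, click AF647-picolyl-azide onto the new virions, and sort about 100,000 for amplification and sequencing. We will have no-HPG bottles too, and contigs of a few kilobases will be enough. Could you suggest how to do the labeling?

Most users fear that copper will break their DNA, but you don't need intact genomes, and clicked virions can give contigs of the length you want.

The harder problem is that you are selecting particles at the edge of what an instrument can see. Anything selected by brightness is discarded if its signal overlaps the noise, however real its label. Virions offer few sites for dye, so the 15–30 minute click that serves for bacteria may send many new phages to waste. Your primer panel would then omit phages that the bay is actively producing.

We suggest starting with six hours of reaction, without oxygen and with very little dye. This can give brighter particles on a lower background, although nobody knows for certain why the background falls, and six hours is not a proven optimum.

Wash the concentrates three times with 0.02 µm-filtered PBS on 100 kDa filters, and bubble every buffer and reagent with argon. Add fresh cocktail to reach about 250 µL, with 0.1 µM dye, 0.5 mM CuSO₄, 2.5 mM THPTA, and 25 mM each of aminoguanidine and sodium ascorbate. Leave the nearly full, capped tubes in the dark at room temperature. Then wash again, stain with SYBR Gold, and bring them at 4 °C for sorting within 12 hours. Give the no-HPG samples the same six hours, since we will draw the gate from them.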